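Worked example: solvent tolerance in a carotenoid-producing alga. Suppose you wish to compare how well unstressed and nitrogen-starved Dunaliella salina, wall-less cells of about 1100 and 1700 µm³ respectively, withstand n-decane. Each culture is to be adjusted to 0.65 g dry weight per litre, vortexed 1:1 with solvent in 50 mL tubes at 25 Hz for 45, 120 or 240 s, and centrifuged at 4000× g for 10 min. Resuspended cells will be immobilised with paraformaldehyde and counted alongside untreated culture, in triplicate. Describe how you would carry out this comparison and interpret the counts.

The counts measure how many recognisable cells survive both treatment and recovery, so it is worth asking what besides decane could remove them. Mixing is the obvious candidate, since these cells have no wall. They are only about 13 and 15 µm across, however, and are flexible. Vortexing at 25 Hz should impose stresses of very roughly a few pascals to a few tens of pascals, whereas rapid membrane rupture generally needs considerably more. Shear would have to destroy a sizeable fraction within four minutes to distort the comparison, which is unlikely. The main effect of mixing is to disperse decane and bring cells against its surface, and damage there is part of the solvent exposure you want to measure.

Recovery is the other consideration. Starved cells contain more lipid and carotene, so they might pellet less well in brine. They also accumulate dense starch and are larger, and 4000× g for 10 minutes is ample even for a small density difference. I would expect intact cells of both types to pellet, with mainly debris and damaged cells at the interface.

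I would therefore run the comparison as planned. Adjust both cultures to 0.65 g/L, keep the liquid volumes and temperature constant, and mix separate tubes for 45, 120 and 240 s. Centrifuge promptly, remove the solvent and resuspend to a known volume, keeping the medium and fixative at culture salinity. Divide each volume-corrected count by that of its own untreated culture, because equal dry weights will contain different numbers of cells. A solvent-free tube mixed for 240 s is an inexpensive reference and should show little loss. Counts should fall with contact time, and the culture whose intact fraction falls more slowly is the more resistant to decane under these conditions. Report this as retained cell integrity, since fixed cells cannot show whether they would have grown.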